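Engineered chemical switches are meant to let you control two protein interactions separately in one cell. However, a plant hormone receptor rebuilt to recognise a new compound can still react to high doses of the original hormone, probably because its pocket retains some affinity. One switch then trips the other.

Inhibitors can disappoint similarly. A dose of LDN-193189 that eliminates SMAD1/5 signalling from the growth factor BMP only reduces that from TGF-β, possibly because a neighbouring receptor contributes. The surviving signal can make the inhibited receptor look dispensable. In both cases, a reduced activity is mistaken for an absent one.

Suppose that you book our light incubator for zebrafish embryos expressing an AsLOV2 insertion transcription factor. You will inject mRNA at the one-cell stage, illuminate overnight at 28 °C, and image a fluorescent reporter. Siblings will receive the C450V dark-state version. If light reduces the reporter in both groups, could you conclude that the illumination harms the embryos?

C450V occupies the position of the rebuilt receptor or the inhibited one, and a night of light is a generous dose. Any surviving response would lower the control's signal and make harmless illumination look toxic. Reducing the dose helps with the hormone, but we cannot promise that dimmer light would help here.

In cultured human cells, C450V can switch roughly twentyfold even under weak overnight light, whereas Q513L can be unresponsive. Published experience is mixed, so treat this as a possibility to test in embryos. We recommend Q513L as your first dark-state control. Include it, the parent and the factor without AsLOV2, each lit and unlit on your actual schedule. If C450V responds and the factor without AsLOV2 doesn't, suspect switching. Accept Q513L if both its groups resemble the unlit parent after background subtraction.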